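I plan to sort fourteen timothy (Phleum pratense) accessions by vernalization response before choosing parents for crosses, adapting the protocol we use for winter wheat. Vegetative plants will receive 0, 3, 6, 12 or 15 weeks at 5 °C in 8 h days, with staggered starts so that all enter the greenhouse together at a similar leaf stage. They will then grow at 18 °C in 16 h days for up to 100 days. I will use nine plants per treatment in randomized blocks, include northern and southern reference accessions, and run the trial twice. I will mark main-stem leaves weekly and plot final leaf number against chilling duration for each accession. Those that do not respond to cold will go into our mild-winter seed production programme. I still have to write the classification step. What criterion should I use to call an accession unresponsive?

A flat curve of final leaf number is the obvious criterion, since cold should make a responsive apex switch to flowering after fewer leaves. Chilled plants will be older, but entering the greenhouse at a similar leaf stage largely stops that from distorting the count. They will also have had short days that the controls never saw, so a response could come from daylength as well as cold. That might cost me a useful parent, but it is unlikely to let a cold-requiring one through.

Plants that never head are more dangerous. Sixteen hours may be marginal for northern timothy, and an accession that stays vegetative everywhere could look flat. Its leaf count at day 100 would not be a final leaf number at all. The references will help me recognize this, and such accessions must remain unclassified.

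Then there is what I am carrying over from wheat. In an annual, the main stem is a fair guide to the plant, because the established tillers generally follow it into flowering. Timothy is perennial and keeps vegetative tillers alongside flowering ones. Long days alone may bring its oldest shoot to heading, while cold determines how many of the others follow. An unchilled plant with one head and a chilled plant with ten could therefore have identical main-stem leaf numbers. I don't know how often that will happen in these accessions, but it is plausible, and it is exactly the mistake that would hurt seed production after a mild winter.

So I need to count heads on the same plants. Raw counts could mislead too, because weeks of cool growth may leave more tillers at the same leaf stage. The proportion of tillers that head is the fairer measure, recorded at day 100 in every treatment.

That covers how completely a plant flowers, but would it tell me how soon? A count at day 100 treats a head that emerged last week like one that emerged two months ago. Leaf number would catch that delay only if the waiting stem kept adding leaves at its usual rate. A perennial could instead pause or put its growth into side tillers, so there is a real risk that cold advances heading by weeks while the leaf curve stays flat. I need to record each plant's heading date as well.

I will call an accession unresponsive at 16 h only if its unchilled plants head as quickly and as completely as its chilled ones in both runs. My working limits will be at least eight of nine unchilled plants heading, a delay of under a week, and a shortfall of under ten percentage points in tillers heading. Earlier or fuller heading after cold counts as a response whatever the leaf count shows, and accessions that never head will stay unclassified.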